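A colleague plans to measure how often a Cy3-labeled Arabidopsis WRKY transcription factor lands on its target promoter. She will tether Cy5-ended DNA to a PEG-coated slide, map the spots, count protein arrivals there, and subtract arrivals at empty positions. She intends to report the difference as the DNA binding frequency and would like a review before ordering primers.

The plan needs one more comparison. Her subtraction handles protein that sticks to the slide, but any protein drawn to the DNA's dye would arrive at exactly the right position and count as bound. That appears to occur with Atto633 DNA and Atto565-Tris-NTA-labeled human TFIID on polystyrene-coated glass. Whether it extends to her protein, dyes and coating is not established.

She should order the Cy5 primer with a restriction site found nowhere else in the template, and anchor the opposite end. Next she should map DNA with a mutated WRKY site, also carrying Cy5, in two matched chambers. One gets the enzyme and the other a mock digest. After washing, both get the same labeled protein at the same concentration for the same time. The mutant alone would be ambiguous, since the protein might really bind it.

If cut and uncut DNA behave alike, she can keep the dye. If uncut DNA shows clearly more colocalization, she should map, digest and wash before every protein addition, and score against the saved positions.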